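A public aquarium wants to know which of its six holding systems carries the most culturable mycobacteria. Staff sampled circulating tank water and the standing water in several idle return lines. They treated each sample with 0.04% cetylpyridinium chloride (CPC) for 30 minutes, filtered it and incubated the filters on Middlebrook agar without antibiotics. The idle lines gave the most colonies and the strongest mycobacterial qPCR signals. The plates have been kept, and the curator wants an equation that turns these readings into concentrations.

Identify a representative set of colonies from each sample, because the equation needs a term that counting cannot supply.

Suppose a litre holds M culturable mycobacteria and B other organisms, of which fractions s and r survive CPC and grow. Ignoring crowding, the presumptive concentration is

P = sM + rB.

CPC makes r small, but it never guarantees zero. In standing water, B can be so large that rB supplies over nine tenths of P. Stagnation can also raise M, so qPCR may track P even when most colonies are something else.

The mycobacterial share of colonies is f = sM/P. If k of n analyzed isolates are mycobacteria, k/n estimates f, giving

**adjusted CFU/L = P × k/n.**

Since M and B vary, every sample needs its own fraction.

1. Gauge B with heterotrophic plate counts on standing and flushed water, recording any disinfectant residual. Thousands of CFU/mL are a warning, although this drinking-water guide is unvalidated and needs checking against your identifications.
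2. Plate suspect water at several volumes, aiming for 1–300 colonies. Try antibiotic-containing medium alongside, checking its recovery. Divide colonies by litres plated to obtain P.
3. Pick at least 10% of colonies at random. Take more when mycobacteria are rare, since zero among n still allows a share near 3/n.
4. Run MALDI-TOF with bead-beating extraction, a mycobacterial library and a mycobacterial positive control. Tally mycobacteria, other organisms, unidentified isolates and failed subcultures separately. Examine unknowns by acid-fast staining or sequencing.
5. Report P, the adjusted count and n, then rank the systems again.

The result estimates only the mycobacteria recovered. CPC kills some and competitors hide others, whereas qPCR includes dead cells. If a high-background line has a low adjusted count and strong qPCR, give both and mark its culture as compromised.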